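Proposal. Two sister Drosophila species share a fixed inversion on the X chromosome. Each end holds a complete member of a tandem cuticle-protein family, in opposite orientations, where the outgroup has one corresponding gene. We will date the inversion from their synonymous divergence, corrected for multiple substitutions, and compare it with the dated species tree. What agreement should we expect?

Review. Repeated substitutions at one site are the standard objection, and the correction handles them at modest divergence.

More telling is that the marker could have existed before the event it is meant to time. Anything inherited ready-made brings its earlier history along, so the error runs toward greater age.

Whole genes from a tandem family are good candidates for such inheritance. A break between neighbouring copies sends one, flipped, to the far end, counterfeiting a duplication by staggered breaks. The outgroup's lone gene may simply predate the pair. The estimate may therefore exceed what the tree permits, wrongly suggesting that noncarriers lost the inversion. Evidence is too sparse to predict by how much.

This route is nonetheless too common to discount. Date the inversion between the sisters' split and their separation from the closest noncarrier. Present copy divergence as an approximate maximum, promoting it to an estimate only if it fits that window and breakpoint alignments reveal an arbitrarily copied segment.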